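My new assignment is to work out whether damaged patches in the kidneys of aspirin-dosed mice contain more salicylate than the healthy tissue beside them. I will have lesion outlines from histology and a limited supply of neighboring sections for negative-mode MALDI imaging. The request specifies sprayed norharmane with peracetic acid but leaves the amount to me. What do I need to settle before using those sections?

The amount of additive comes first, because I can't compare patches whose signal is lost in the background. My habit would be a tenfold series, but that fails for salicylate on mouse kidney. There is little benefit at 1 mM, and 10 mM gives at best half the signal of plain matrix. Between them, 5 mM lifts spotted standard about 1.5- to 3-fold, and it helps in dosed animals too.

I'll confirm this on undosed kidney, with equal dried drops of 1 mM salicylate on consecutive sections. The matrix will be freshly made norharmane, 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. Three sprays with 5 mM additive and three without will let me weigh the raw m/z 137.02 difference against spray variation. If there's no clear advantage, I'll check the bottle's strength, then try 2, 3.5 and 7 mM before settling for plain matrix.

Once 5 mM passes, I'll coat all the study sections at exactly that dose and compare each outlined lesion with nearby healthy tissue from the same kidney zone.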